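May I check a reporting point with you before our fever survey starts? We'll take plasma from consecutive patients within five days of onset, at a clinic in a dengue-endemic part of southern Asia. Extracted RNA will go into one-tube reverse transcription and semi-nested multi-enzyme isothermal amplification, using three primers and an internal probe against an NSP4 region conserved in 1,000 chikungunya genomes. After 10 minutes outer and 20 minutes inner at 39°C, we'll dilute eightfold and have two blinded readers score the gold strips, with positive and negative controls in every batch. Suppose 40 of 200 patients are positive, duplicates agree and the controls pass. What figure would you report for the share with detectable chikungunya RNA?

Let's put 40 over 200 on the board, which gives 20%, and see whether anything could move it appreciably.

First we have cross-reaction, since amplification at 39°C tolerates some mismatches and many of these patients may have dengue. A false product would need to support the semi-nested priming and also bind the internal probe, which means matching roughly a hundred or more bases in the right arrangement. Dengue and Zika are flaviviruses with no closely matching sequence, and bacterial or parasite genomes are similarly improbable templates. Close alphaviruses such as o'nyong-nyong and Mayaro are more credible, but they circulate in Africa and the Americas. To turn a true 15% into 20%, we would need ten false positives, and there is no likely source of that many here.

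Next we ask whether there is enough target. With a typical extraction, a reaction receives RNA from roughly 10 µL of plasma. Early viraemia often exceeds a million copies per mL, giving ten thousand or more copies against a likely requirement of tens to hundreds. A few patients near day five might fall below the limit, but our claim concerns detectable RNA, so it already allows for them.

Could very strong samples overload the strip and lose their test lines? The amount of labelled product is capped by the primer and probe supply, so a thousandfold higher viral load does not give a thousandfold more product. We then dilute eightfold, and the positive controls show that a successful reaction is readable at that dilution.

We would report that 20% of patients (40 of 200) had chikungunya RNA detectable by this assay, with a 95% confidence interval of about 15% to 26%. That figure applies to febrile patients attending this clinic within five days of onset during the survey.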